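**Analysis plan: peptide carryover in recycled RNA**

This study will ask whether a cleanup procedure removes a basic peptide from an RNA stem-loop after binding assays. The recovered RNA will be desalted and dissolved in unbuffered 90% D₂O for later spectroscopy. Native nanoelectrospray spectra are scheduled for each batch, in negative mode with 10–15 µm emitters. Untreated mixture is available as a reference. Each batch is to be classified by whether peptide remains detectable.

**Primary measurement.** Carryover will be assessed on a portion of each batch kept in H₂O before heavy water is added. Batches available only in D₂O will be assessed in positive mode. The scheduled spectra cannot serve this purpose, because 90% D₂O suppresses many peptides under those spray conditions while RNA remains readily detectable. A failed cleanup could look the same as a successful one.

**Solvent control.** The untreated reference will be prepared in both H₂O and 90% D₂O and measured in negative mode. Concentration, emitter size and instrument settings will be held constant, and neither aliquot will be buffered. We will compare peptide signal-to-noise, allowing for the wider isotope envelope caused by partial deuteration. A reduction well in excess of that allowance will be attributed to solvent bias.

**Emitter choice.** Openings near 1 µm restore resolved peaks for an isolated protein, but that benefit is not established for peptide/RNA mixtures. They will not replace the primary measurement.

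**Classification.** Negative-mode D₂O spectra will document RNA identity. Any batch showing peptide in H₂O or in positive mode will be scored as having carryover.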